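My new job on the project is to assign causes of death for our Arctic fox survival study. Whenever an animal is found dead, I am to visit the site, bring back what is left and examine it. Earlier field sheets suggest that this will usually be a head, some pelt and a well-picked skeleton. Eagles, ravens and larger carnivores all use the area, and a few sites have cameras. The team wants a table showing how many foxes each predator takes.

My instinct is to look for wounds that bled, but birds can strip a fox within about four hours, wounds included. If that is my only test, I will probably miss eagle kills. What would survive the meal? A fox fighting an eagle may bite it, and the feathers can stay in its mouth.

So the mouth comes first, on site, before I shift the head. I will write down whether the jaws are shut, because things are less likely to get behind shut jaws after death. Then I will open them and go over the teeth, cheeks, tongue and back of the throat. I need a camera to record feathers where they lie, clean forceps, and separate dry envelopes for mouth feathers and ground feathers. I will save foreign hair too, though its usefulness is untested.

At the bench, I will swab wound edges for DNA before skinning the head, neck and forequarters. The nape and shoulders deserve the most time, including the inner face of any loose pelt. I am looking for talon holes ringed by hemorrhage, as distinct from paired canine marks with crushing.

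Next come the skull and ribs, and both could mislead me. An unpierced skull does not clear an eagle. Eagles also cut ribs as they eat, so I need tooth marks before suspecting a mammal, which might still only have scavenged.

Feathers must go to a specialist or for DNA testing, since they could belong to the fox's dinner or a raven.

I will enter "eagle" for talon wounds that bled, "probable eagle" for eagle feathers in the mouth with nothing suggesting another killer, and "undetermined" for feeding signs alone. An empty mouth rules nothing out, and good fat only argues against starvation.

The evidence behind these rules is thin, with no known error rates or correction factor. I will check each call against tracks, signs of struggle and camera images, and give totals with and without probable cases.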